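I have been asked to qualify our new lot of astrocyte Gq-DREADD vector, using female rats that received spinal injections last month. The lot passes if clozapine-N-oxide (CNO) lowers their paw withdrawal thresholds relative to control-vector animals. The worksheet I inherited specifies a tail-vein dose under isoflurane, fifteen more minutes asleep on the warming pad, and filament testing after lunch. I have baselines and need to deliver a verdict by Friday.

I could reject a good lot this way. Those fifteen minutes remove touch and movement just as the astrocytes switch on. That input seems to determine whether pain synapses get stronger or weaker, so a rat that is wide awake after lunch may never have become hypersensitive.

I will change to intraperitoneal injection in awake, habituated animals and let each move off straight away. I will keep my handling constant and film at least the first 15 minutes. Controls get CNO too. At roughly 1.5, 4.5, 24 and 48 hours, my readout will be the average shift from baseline with the new lot minus the average shift in controls.

Could I just use a whiff of isoflurane? Brief anesthesia is untested, so I will avoid it.

Sex is another uncertainty. The behavioral evidence comes from males, and the synaptic weakening may not occur in females. I will ask for awake-dosed females carrying a proven lot as my positive control, and stain for receptor expression before failing anything.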